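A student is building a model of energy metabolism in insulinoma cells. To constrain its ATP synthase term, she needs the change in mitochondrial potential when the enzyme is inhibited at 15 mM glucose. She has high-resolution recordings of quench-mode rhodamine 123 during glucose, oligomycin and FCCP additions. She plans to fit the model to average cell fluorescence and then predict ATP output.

Remeasure the recordings over mitochondria-free nuclear regions before fitting anything.

**1. Why could the cell averages corrupt the model?**

They are dominated by mitochondrial fluorescence, which is assumed to stay constant. Oligomycin can reduce it without raising potential, so the fit could turn an optical effect into an enzyme rate.

**2. How should she recover the real response?**

She should spatially high-pass filter each frame, make a maximum projection through time, and select nuclear areas untouched by mitochondria. She then measures these in unfiltered, background-corrected frames relative to baseline, checking for a rise with FCCP. Nuclear dye mirrors cytosolic dye, so it falls on hyperpolarization. If only the filtered mitochondrial and whole-cell signals fall, she should not fit that step as a voltage change.

**3. Would an unchanged nuclear signal justify setting ATP output to zero?**

No, because potential may already be near its ceiling while ATP synthesis continues. Nuclear traces are also only semiquantitative. Millivolts require calibrated nonquenching TMRM with a plasma membrane potential indicator, a kinetic redistribution model, and measured mitochondrial volume fraction and dye binding.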